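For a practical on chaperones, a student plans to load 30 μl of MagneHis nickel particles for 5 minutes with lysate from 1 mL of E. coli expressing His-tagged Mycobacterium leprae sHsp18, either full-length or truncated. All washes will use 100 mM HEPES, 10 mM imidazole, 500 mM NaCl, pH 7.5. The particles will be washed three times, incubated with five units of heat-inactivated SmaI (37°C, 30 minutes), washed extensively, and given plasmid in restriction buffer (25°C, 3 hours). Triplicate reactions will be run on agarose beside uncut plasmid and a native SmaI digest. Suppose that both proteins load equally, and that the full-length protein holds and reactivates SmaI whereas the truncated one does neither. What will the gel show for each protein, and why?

An agarose gel reports the size and shape of DNA, so it detects cleavage without directly identifying the enzyme responsible. Intact plasmid runs mainly as a fast supercoiled band with some slower open circle. SmaI converts it to a linear band if there is one site, or to defined fragments if there are several.

The main alternative source of cleavage is E. coli nuclease carried over from the crude lysate, which would have three hours in a magnesium-containing buffer to act. However, it would have to persist through two rounds of washing in 500 mM NaCl and imidazole, which remove most weakly bound host protein. It would also produce nicked circles, some linear DNA and eventually a smear, rather than a clean SmaI pattern, and should affect both similarly prepared sets of particles. Slight nicking is plausible, but a convincing digest confined to the full-length sample is not.

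SmaI that survived heating or refolded unaided could give the correct pattern, but it too would have to stay on the particles. Only a small fraction of five units is likely to be active, and extensive washing should leave very little of that. The equally loaded truncated protein reveals this background. If neither protein retained SmaI, both sets of lanes would look essentially uncut.

The full-length sHsp18 lanes should therefore show bands at the same positions as the native SmaI digest, possibly with some uncut or partly cut plasmid if recovery is incomplete. The immobilised chaperone holds the denatured enzyme through the washes and allows it to regain activity, and restriction buffer at 25°C suits SmaI cleavage. The truncated protein lanes should resemble the uncut control, mainly supercoiled with some open circle, because the SmaI was washed away before the plasmid was added.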